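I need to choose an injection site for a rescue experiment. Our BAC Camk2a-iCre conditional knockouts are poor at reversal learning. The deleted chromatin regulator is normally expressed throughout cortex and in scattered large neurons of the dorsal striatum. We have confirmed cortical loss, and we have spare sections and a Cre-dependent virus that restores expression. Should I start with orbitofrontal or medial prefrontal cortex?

Examine the striatum before choosing, because you may need a rescue group there. Those large neurons could be cholinergic interneurons, about 80% of which recombine with your driver. They also contribute to behavioral flexibility, so both cortical injections could miss the cause.

Stain your spare sections for the regulator and choline acetyltransferase (ChAT). In controls, find f, the proportion of regulator-positive striatal cells containing ChAT. The expected proportion of nuclei remaining is 1 − f × r, provided other expressing cells are spared and the protein has cleared. Here r is the recombined proportion of ChAT cells. Use 0.8 provisionally, but check it with a reporter cross, since the supporting evidence is limited.

Then compare regulator-positive and ChAT-positive densities with matched sections from Cre-negative littermates. Loss of the regulator with stable ChAT counts means that surviving interneurons lack it.

In that case, run separate cortical and striatal rescues, each with a control vector. Your virus will also express in Cre-positive spiny neurons and needs ongoing Cre activity, so verify interneuron expression. Attributing rescue to interneurons will require cholinergic-selective delivery.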